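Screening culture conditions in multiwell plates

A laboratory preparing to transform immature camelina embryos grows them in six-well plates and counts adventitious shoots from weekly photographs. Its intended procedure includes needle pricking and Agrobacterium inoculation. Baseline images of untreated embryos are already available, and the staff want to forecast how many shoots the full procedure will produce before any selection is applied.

Most people would first change one factor at a time, comparing a pricked plate and an inoculated plate with the baseline. Pricking would seem helpful and inoculation neutral, so the pricked plate would become the forecast. Yet in this tissue the effect of inoculation can depend on wounding. Together they can yield more than twice as many shoots as pricking alone, and no camera can reveal this if the combination is missing.

Use a two-by-two factorial design, with at least three independent plates per treatment. After co-cultivation, supply 150 mg/L Timentin throughout and omit hygromycin. At ten weeks, express each plate's count as shoots per starting embryo and calculate:

Interaction = (combined − pricked only) − (inoculated only − untreated).

A positive value, judged against variation between plates, means that inoculation adds more after wounding. Base the forecast on embryo number multiplied by the combined yield.

The effect is not widely confirmed, so verify it in each genotype. Pricked, mock-inoculated plates help distinguish the bacteria from the accompanying liquid and handling.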